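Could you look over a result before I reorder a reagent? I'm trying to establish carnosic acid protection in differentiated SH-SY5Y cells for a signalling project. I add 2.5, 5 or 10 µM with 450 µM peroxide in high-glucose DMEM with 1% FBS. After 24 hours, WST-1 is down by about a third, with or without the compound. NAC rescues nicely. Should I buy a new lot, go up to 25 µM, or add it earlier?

Try a different treatment medium first. Carnosic acid can fail in yours yet protect at 5–10 µM in Neurobasal with no head start. NAC rescues in both, so it wouldn't flag the problem. Going to 25 µM in DMEM could itself cost about half your viability.

1. After six days in 10 µM retinoic acid, move half your wells into phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. Give the others your usual DMEM, and treat the following day.
2. Find peroxide doses that produce comparable damage in the two media. Expect Neurobasal to need less.
3. Add 2.5, 5, 7.5 or 10 µM carnosic acid with peroxide for 24 hours. Include 1 mM NAC, compound-only wells and cell-free controls.
4. Measure LDH as well as WST-1. For each medium, compute protection as 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone), with confidence intervals, and test the compound-by-medium interaction.

This effect is unexplained and not widely replicated, so the paired wells are your check. If Neurobasal also gives nothing, examine your stock and injury level.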